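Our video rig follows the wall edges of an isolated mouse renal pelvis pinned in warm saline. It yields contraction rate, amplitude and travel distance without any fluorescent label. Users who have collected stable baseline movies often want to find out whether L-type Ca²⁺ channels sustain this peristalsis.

1. Run nicardipine, isradipine, TTA-A2 and time-matched vehicle on separate preparations. This matters most, because one dihydropyridine can give either verdict. At 1 µM, isradipine can extinguish detectable Ca²⁺ waves whose rate and spread survive nicardipine.
2. Cover 1 nM to 10 µM in tenfold steps, waiting ten minutes and filming five. A single dose may miss the relatively resistant L-type channel Cav1.3 or, with isradipine, also block T-type channels.
3. Score both ends of the pelvis and average by animal, since many events normally fade early. Count irregular twitches separately, as they can continue without visible Ca²⁺ waves.
4. Take submicromolar suppression by both dihydropyridines as support for L-type dependence. If only isradipine works, write "isradipine-sensitive" and list Cav1.3 block, T-type block, or both. Continued movement does not exclude L-type involvement.
5. Read inhibition by the selective blocker TTA-A2 as evidence for T-type participation. It cannot identify isradipine's target.
6. Keep subtype claims provisional. The evidence is sparse, and confirmation needs cell-specific deletion or dihydropyridine-insensitive mutants.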